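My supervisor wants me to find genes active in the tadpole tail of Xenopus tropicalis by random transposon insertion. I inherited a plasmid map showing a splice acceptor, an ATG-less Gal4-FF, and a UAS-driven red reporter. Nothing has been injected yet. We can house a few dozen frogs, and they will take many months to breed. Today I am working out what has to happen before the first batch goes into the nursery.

The missing ATG matters most. It means that the activator appears only attached to a frog protein, in whatever amount that gene supplies. Gal4-FF works well when translated by itself, but in zebrafish fusion traps it can leave a small screen empty, probably because the signal never reaches visibility. Following the map unquestioned could cost me a whole frog generation.

I will swap in Gal4-VP16 as my working vector. Its bad reputation comes from overexpression, and fish carrying it as a trap fusion have looked healthy. Still, that is narrow evidence from one vector design in another animal, so I need my own comparison.

I will split a clutch four ways, giving each plasmid with and without transposase mRNA at matched doses. Then I will photograph same-stage tadpoles without touching the microscope settings, and note any deformities. The groups lacking transposase must stay dark. The inherited plasmid survives only if it matches Gal4-VP16 in brightness. Otherwise I will abandon it, as more frogs are no dependable remedy.

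The brightest quarter or so from the passing vector will become founders. Later, a green UAS tester will tell me which offspring really make Gal4.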